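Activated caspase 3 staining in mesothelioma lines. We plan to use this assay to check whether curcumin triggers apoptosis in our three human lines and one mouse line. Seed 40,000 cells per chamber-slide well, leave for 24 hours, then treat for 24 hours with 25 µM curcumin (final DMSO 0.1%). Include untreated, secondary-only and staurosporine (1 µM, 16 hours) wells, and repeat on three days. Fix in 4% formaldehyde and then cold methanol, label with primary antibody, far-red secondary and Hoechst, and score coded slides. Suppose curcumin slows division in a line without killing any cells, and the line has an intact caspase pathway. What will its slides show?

The curcumin wells will show fewer cells than the untreated wells, but about the same low percentage positive for activated caspase 3, probably a few percent at most. Nuclei will look intact by Hoechst, without extra condensation or fragmentation. Staurosporine wells should show many bright far-red cells with apoptotic nuclei, and secondary-only wells should be essentially dark in that channel.

The antibody recognises the cleaved enzyme produced during apoptosis. Slowing division does not generate that form, so an intact pathway simply remains idle. The lower density comes from missed divisions. If the line doubles roughly once a day, even complete arrest for 24 hours would leave about half as many cells as in the control, and partial slowing would leave more.

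Our untreated wells lack DMSO, so any apoptosis caused by the solvent would be credited to curcumin. However, 0.1% for 24 hours is well tolerated by most tumour lines, and toxicity generally needs concentrations roughly ten or more times higher. In this case the treatment, solvent included, kills no cells, so it will not add a positive population.

We will score positive cells as a percentage of all Hoechst-stained nuclei, so that the difference in density does not affect the comparison. Baseline staining with curcumin on all three days, alongside a clear staurosporine response, will be recorded as no induction of apoptosis in that line at 25 µM and 24 hours.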